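Why should more effort ever return less? When bacteria pass an editing plasmid to their neighbours, extra donors can reduce the number of edited cells. The usual vectors omit a natural barrier to repeated mating, and recipients can die from the repeated contact.

Likewise, soaking dried blood spots overnight in hot guanidine releases more human DNA but can make scarce malaria DNA undetectable. That loss is unexplained, so the cases share only a pattern: thorough treatment sacrifices the thing sought.

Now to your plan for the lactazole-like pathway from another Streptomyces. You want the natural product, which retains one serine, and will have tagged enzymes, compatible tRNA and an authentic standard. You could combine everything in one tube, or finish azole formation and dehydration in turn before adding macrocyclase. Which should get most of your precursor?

Finishing each stage means maximum exposure, which invites changes you never wanted. Your waiting peptide resembles the unprotected recipient, and its tidy conversion could reassure you as falsely as the human DNA. You might lose that serine and misjudge what the pathway makes.

I favour one tube, because that gives native product with lactazole. There, dehydratase left without macrocyclase converts all five free serines, azoles notwithstanding, leading to Dha4-lactazole, 18 Da light. Adding both enzymes after the azoles errs 18 Da the other way.

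Some pathways do work azoles-first, so pilot all three schedules. Search one water either side of the native mass, and commit your precursor once retention and fragmentation match the standard.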